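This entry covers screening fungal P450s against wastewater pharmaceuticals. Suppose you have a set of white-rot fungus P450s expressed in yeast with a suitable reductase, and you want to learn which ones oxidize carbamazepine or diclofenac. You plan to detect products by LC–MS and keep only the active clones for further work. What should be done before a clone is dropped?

Screening data come from either dosed cultures or isolated microsomes. With plant P450s and herbicides in yeast, each format can miss activity that the other detects. Treat this as a risk for fungal enzymes and drugs, and check it as follows.

1. Run a known oxidizer of each drug where available, because success with diclofenac cannot validate a carbamazepine blank.
2. Include empty-vector controls, plus no-NADPH controls for microsomes, to expose background product. A format is validated when these are blank and the known enzyme gives clear product.
3. Retest unvalidated culture negatives in microsomes with 1 mM NADPH, since the medium alone may show nothing.
4. Retest unvalidated microsomal negatives by feeding, since confirmed expression does not exclude a miss. Try 25 µM drug in 1 mL of induced culture for 24 hours at 30 °C, a starting point borrowed from herbicide work.
5. If both fail, check drug stability and cell extracts, in case substrate was lost or product retained.

Drop a clone only after a validated negative, or after all these checks reveal no activity.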